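An immunologist would naturally assume that waiting lets a response develop. But staining monkey blood cells for interferon reveals only what they retain once secretion is blocked. Block it late, and a species with a brief response seems barely to respond.

Stem cell screeners face a similar temptation. Potent differentiation factors act within a day, but their cells then divide slowly and die more often. After several days, neighbours have outgrown the best hits. In both cases, waiting removes the evidence.

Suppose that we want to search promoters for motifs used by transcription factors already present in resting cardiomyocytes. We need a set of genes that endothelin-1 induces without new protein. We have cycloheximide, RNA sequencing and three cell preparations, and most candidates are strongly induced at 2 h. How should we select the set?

We are again choosing when to inspect a moving response, and an early difference may not wait for us. Our counterpart of the brief interferon burst or the dwindling hit is cycloheximide's inhibition of a transcript. Here the evidence is buried by accumulating RNA, probably through stress signalling and lost repressors. Selecting late would admit the wrong promoters.

Resistance at 2 h does not prove immediate early status, even with a nearly flat drug-only control. So find each gene's onset, then compare untreated, endothelin-only, drug-only and combined cells at onset and later, typically 1 and 2 h. Exclude genes inhibited by 20–80% early as probable second phase, along with those blocked more strongly. Search only promoters whose induction consistently loses less than 20%.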